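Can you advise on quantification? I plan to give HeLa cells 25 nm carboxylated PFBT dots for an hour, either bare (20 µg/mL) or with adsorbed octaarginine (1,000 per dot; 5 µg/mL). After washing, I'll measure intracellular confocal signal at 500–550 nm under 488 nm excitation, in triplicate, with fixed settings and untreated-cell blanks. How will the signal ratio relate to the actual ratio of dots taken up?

Signal tracks dot number provided both preparations are equally bright per dot. Could octaarginine shift the spectrum out of your channel? PFBT's fluorescence comes from polymer packed within the particle, largely shielded from surface charge, and the peptide does not absorb visible light. The bands are also broad, so a shift of a few nanometres would be minor beside a severalfold uptake difference.

With unsaturated pixels, the blank-subtracted signal ratio per cell should therefore approximate the ratio of dots taken up at those doses. Because coated dots are supplied at a quarter of the concentration, multiply the coated-to-bare ratio by four if you also want uptake per amount supplied.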